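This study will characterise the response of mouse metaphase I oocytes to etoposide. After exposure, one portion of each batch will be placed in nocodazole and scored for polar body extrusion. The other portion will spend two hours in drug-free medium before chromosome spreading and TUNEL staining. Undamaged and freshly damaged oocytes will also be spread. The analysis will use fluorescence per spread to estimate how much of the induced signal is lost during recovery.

TUNEL will be analysed conventionally. It overstates recovery when these oocytes recover from etoposide in nocodazole, where the signal drops despite substantial remaining damage and a comet assay is needed. Here, the oocytes that are stained never receive nocodazole, so that problem does not arise. Spreads will be labelled together, imaged at fixed settings and corrected for background. For each batch, the fraction remaining will be calculated as (recovered − undamaged)/(freshly damaged − undamaged). We will report one minus this fraction as the signal lost during recovery.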